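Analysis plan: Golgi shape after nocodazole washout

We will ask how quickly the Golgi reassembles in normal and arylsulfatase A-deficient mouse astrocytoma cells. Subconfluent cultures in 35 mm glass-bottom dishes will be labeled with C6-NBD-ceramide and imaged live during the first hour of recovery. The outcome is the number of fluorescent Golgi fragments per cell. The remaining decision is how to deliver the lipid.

Most people would begin with a BSA complex, and that is the right choice here. Albumin falls short with negatively charged sulfatide, which loads better when mixed, like DNA, with cationic FuGENE HD. Our probe is ceramide, which is uncharged and offers no such attraction to the reagent. We will therefore load it on fatty acid-free BSA, wash, and image as usual. Collecting chase medium matters when exported breakdown products are the measure of turnover, whereas our outcome is organelle shape. Fragment counts will be averaged per dish and compared between genotypes over time.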